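It is easy to declare the wrong malaria species dominant in a stained tissue. Species-specific probes can pass their controls yet miss parasites, possibly because the target RNA is folded. A probe for the whole genus can expose the shortfall.

Cloning can also misrepresent a mixture. A balanced pool of synthetic DNA designs may come out of bacteria with many members rare or missing, for unknown reasons, and picking more colonies helps little. In each case, the tally reflects ease of recovery as well as what was there.

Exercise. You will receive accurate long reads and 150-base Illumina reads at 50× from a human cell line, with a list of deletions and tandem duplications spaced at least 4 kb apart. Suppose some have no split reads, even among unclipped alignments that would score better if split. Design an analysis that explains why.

Solution. The evidence is a failure to detect, and an uneven method can fail on something present. Junctions are our parasites or designs, and short reads our stain or colonies. Long reads supply the independent view, as the genus probe does. Assuming that silent junctions match the reference would exaggerate repeat identity. Unlike the designs, however, some junctions really offer nothing distinctive, so two measurements are needed.

Expect about three quarters of unsupported duplications to be distinguishable but scarcely covered by correct reads, probably owing to poor sequencing. Assemble each alternative allele with 2 kb flanks, requiring three closely matching spanning reads and no residual variants. Find the share of 150-base breakpoint windows scoring better against the reference with the variant inserted than without. Then map the Illumina reads to the allele and count flawless crossings. Cross-tabulate these, separately for deletions and duplications. A share under 0.3 indicates an uninformative junction, while 0.5 or more with under five crossings suggests poor sequencing.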